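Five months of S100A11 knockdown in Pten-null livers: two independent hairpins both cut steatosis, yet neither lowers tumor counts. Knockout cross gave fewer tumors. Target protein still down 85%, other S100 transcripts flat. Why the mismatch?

My best bet is that knockdown starts too late or misses the cells that drive tumors. Two hairpins and 85% suppression make the steatosis result convincing, but tumors may not depend on that fat.

- The knockout acts before initiation. Test earlier knockdown, or delete the gene at your dosing age.
- Sustained S100A11 knockdown can lower S100A10 protein despite flat mRNA. That may promote tumors in fatty liver, masking a benefit.
- Tumors may arise from cells that escape silencing, especially with AAV, which dilutes during division.
- A whole-body knockout also removes S100A11 from immune and stellate cells. Hepatocyte-specific deletion tests their contribution.
- The remaining 15% may suffice for tumors, which would call for complete deletion.

First, stain existing tumors and adjacent liver for S100A11. Positive tumors suggest escape, while negative ones favor the other explanations. Compare tumor size too, since counts miss slower growth.

Also blot S100A10. Greater loss in knockdown than knockout livers would fit masking. Its effects are unsettled, and steatosis could shift either way, so if it falls, test restoring it and silencing it alone.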